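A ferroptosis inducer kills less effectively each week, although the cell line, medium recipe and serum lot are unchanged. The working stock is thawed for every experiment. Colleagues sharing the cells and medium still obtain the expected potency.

Your working stock is most likely losing potency through repeated thawing. Colleagues get normal killing with the same cells and medium, and a steady weekly decline fits a deteriorating tube. DMSO absorbs water each time it is opened, especially when cold, which encourages precipitation and can degrade reactive compounds. Erastin is particularly prone to coming out of solution.

The quickest test is one plate with full dose responses of your current stock and a freshly dissolved one, plus a colleague's working stock if it is the same compound. Use about eight threefold dilutions with matched DMSO, and include 1 µM ferrostatin-1 at a normally lethal dose to confirm that the death is ferroptosis. If only your old stock gives a shifted curve, discard it. Check it for crystals too, although a clear solution does not prove it is good.

Make the replacement from powder in anhydrous DMSO, typically at 10 mM if solubility allows, and store single-use aliquots at −80 °C, protected from light. Let each reach room temperature before opening, make sure it is fully dissolved, and dilute into warm medium just before dosing. Keep final DMSO constant, ideally at 0.1% or below.

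If every stock is weak in your hands, look next at cell density, since crowded cells resist ferroptosis. Seed by count, fix the interval before dosing, and treat at around 50% confluence. If you maintain your own flask, have a colleague dose your cells and theirs side by side. Resistance that follows your flask calls for a mycoplasma test and an early-passage thaw, while normal killing in both points to your dilution or dosing steps. If only your colleague's stock works, replace your powder.

Repeat any important comparisons made during the decline, because the real doses are uncertain. From here on, logging the EC50 of a reference curve in each run will show drift early.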